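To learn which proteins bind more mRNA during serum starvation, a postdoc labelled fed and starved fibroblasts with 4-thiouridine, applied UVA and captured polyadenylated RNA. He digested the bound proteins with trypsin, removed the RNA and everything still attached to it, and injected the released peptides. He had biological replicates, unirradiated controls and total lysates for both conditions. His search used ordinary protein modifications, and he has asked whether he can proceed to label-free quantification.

His search is appropriate, and he can proceed. Nucleotide masses matter when the aim is to identify the peptide that carries the crosslink. In particular, after nuclease P1 digestion and TiO₂ enrichment, a 4-thiouridine search should include a two-phosphate adduct (+385.9916 Da) as well as the expected monophosphate (+306.0253 Da), because the former can be the largest class.

Here the crosslinked peptides were removed with the RNA. What entered the instrument came from the remaining parts of each captured protein and carries no nucleotide. Adding RNA adducts would only enlarge the search and create more opportunities for false matches. The usual analysis applies.

1. He should search the appropriate proteome with contaminants and decoys, using trypsin specificity and up to two missed cleavages. Methionine oxidation and protein N-terminal acetylation can be variable, with a fixed cysteine modification matching any alkylating reagent he used.

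2. He should filter peptides and proteins to 1% false discovery rate and calculate protein intensities from unambiguously assigned peptides.

3. He should examine replicate agreement and missing values. Proteins repeatedly detected after irradiation but absent from controls should be reported separately where no reliable ratio can be calculated.

4. He should define candidate binders by enrichment over the matching unirradiated samples. Those controls ought to contain much less protein, so forcing them to the same median intensity would erase real enrichment.

5. He should compare starved and fed captures using the biological replicates, with correction for multiple testing.

6. He should compare each change with the total lysates to distinguish altered capture from altered protein abundance. He should also check RNA recovery and label incorporation, since starvation can affect both.

The result will show which proteins change their association with mRNA, which answers his question without locating contact residues.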